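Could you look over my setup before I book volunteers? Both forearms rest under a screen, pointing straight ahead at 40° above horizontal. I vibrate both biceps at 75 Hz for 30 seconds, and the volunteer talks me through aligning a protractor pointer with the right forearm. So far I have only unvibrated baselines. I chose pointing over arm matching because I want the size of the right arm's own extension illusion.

Swing the left support outward by about 90°, keeping its 40° elevation. Pointing does not isolate the right arm. When the forearms are parallel, the brain appears to draw partly on the difference between their spindle signals, so vibrating the left biceps too should cost you 2–3°, roughly a fifth of the illusion. Turning that arm outward removes most of this loss.

The required separation is not well established, so pilot both postures with the left vibrator on and off, always vibrating the right. The on–off gap should nearly close in the outward posture.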